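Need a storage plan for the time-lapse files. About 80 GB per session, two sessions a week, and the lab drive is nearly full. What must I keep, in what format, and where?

Keep the raw data, losslessly compressed, on institutional storage with a second copy elsewhere. You are generating about 8 TB a year, so ask IT for roughly 25 TB to cover three years, and check whether that includes backup.

What to keep:

- Keep the raw images and metadata from every valid experiment, including negative results. Funders and institutions commonly require five to ten years, so check your policy before deleting any.
- Keep sample notes, scripts, analysis settings, results and hand-drawn annotations, which are small and painful to recreate.
- Discard duplicates, focus tests and intermediates you can regenerate. Log technical failures before deleting them.

The microscope's native format is fine as the master if Bio-Formats can read it. Use OME-TIFF for sharing, or OME-Zarr for datasets too large to open comfortably. Lossless compression often saves a third to a half, but test one session before budgeting on that. MP4 and JPEG alter pixel values, so reserve them for talks.

Where to put it:

- Hold the latest three to six months (2 to 4 TB) on a backed-up server for analysis.
- Move older sessions to the institutional archive. Cold cloud storage also works for files you rarely need, though retrieval costs extra.
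- If there is no central service, buy a NAS with four 16 TB drives in RAID 6, giving about 32 TB. It still needs an off-site backup.
- Deposit published datasets in the BioImage Archive, which is free.

To free space this week, copy the oldest sessions onto two large external drives, verify the checksums and open a few files before clearing the originals. Store the drives in different buildings.

From then on, give each session a folder named by date, person and experiment, add a short README, and automate a nightly transfer. Cropping the field and dropping unnecessary z-slices at acquisition may save more than compression does.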